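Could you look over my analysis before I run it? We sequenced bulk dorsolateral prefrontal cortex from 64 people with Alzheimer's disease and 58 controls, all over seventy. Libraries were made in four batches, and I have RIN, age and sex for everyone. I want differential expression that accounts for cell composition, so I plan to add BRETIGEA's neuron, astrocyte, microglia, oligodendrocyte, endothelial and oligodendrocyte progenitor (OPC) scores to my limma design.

Plan on leaving out the OPC score. In tissue like yours, its markers share so little signal that choosing different ones gives a different estimate, although BRETIGEA returns a number regardless. Let your own samples settle the design.

1. Correlate each type's top 100 markers with one another across samples and take the median Pearson coefficient. Expect about 0.1 for OPCs and 0.4–0.8 for the rest. Treat these as guides, since no cutoff has been validated.
2. Estimate composition 100 times, randomly choosing 50 of each type's top 500 markers, or 25 of the top 250 for OPCs. Correlate the estimates between repeats.
3. Remove types with both weak marker correlations and poor repeatability, and calculate SVD scores for the others from their top 100 markers.
4. Give limma normalized expression with no covariates regressed out. Your likely design is `~ diagnosis + batch + RIN + age + sex + neuron + astrocyte + microglia + oligodendrocyte + endothelial`.

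Finally, check that cases trend toward lower neuronal and higher microglial scores, and compare with an unadjusted fit, which usually overstates neuronal decreases.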